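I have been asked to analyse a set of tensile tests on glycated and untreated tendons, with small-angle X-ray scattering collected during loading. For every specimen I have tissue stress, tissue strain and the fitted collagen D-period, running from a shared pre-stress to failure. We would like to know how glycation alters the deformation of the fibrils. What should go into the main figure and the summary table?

Let the starting periods decide. Compare D₀, the period at pre-stress, between groups, and set the difference against how far the controls extend to yield, typically somewhat over 2 nm. Intense glycation with methylglyoxal can take 1–2 nm off D₀, although little is known about milder exposure. Curves of (D − D₀)/D₀ hide this by forcing every specimen to begin at zero, so regained length looks like extra reach.

With a negligible difference, those conventional curves will do. Otherwise, make the main figure stress against absolute D for every specimen.

In the table, list D₀, D at tissue yield (0.2% offset) and the extension between them. Check the yield peaks, fitting split ones with two Gaussians. Add batch-adjusted group differences with confidence intervals. The difference in extension equals the difference in yield period minus the difference in D₀, and only the yield period shows whether glycated fibrils end up longer.

Next list stiffness in MPa/nm, the maximum gradient of smoothed fibril stress versus D. Put percentage strain last.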